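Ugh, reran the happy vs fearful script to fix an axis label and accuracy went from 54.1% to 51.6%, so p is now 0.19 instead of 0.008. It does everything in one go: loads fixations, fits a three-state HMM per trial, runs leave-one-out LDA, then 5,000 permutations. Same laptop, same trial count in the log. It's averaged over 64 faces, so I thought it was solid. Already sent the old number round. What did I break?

You probably broke nothing. My best bet is that the HMM fits start from unseeded random values, so the rerun gave the LDA different features. One trial has few fixations for three states, and different starts can land on different solutions or number the same states differently. Averaging over 64 faces reduces that noise but doesn't remove it. Sampling error from 5,000 permutations is far too small to explain the change in p, and cannot alter the observed accuracy. The permutations all reuse one set of fits, so they couldn't warn you.

Save whatever survives from both runs, then work through this:

1. Fit a few trials twice with different seeds and compare the parameters, then twice with the same seed. If only the matching seeds agree, the fits depend on their starting values. If all agree, look for random class balancing and compare the script with its previous version.

2. Check that states are sorted by a fixed rule, such as position on the face, with priors and transition matrices reordered to match. Otherwise one feature column can mean eyes in one trial and mouth in the next.

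3. Use 20 to 50 starts per trial and keep the best by likelihood or variational bound, never by accuracy. This may steady the fits, but check across seeds.

4. Repeat fitting and classification over about 20 seeds chosen beforehand. If 51.6% and 54.1% both sit within the spread, you have your explanation. Report the mean and spread, and test that mean by applying each label shuffle to all 20 saved feature sets. List every seed's accuracy and p too, and call the result fragile if significance comes and goes. With balanced classes, shuffled accuracy should average near 50%. If it's much higher, look for leakage.

If the fits remain unstable, fit one shared set of states without using the labels, or use fixed eye, nose and mouth regions, and classify on occupancy and transitions. Move plotting into its own script too, so that editing a label never triggers a refit.

Neither p value is ready to quote, so I'd send this today: "Please hold off using the 54.1%. A rerun gave 51.6% (p = 0.19), probably because of random model initialisation, and I'm checking whether the effect holds."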